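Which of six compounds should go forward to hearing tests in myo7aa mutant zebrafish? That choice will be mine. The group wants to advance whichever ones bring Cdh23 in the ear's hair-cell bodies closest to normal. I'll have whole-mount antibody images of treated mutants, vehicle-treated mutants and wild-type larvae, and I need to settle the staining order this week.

The selection rests on cell bodies, where a dye-conjugated secondary shows no Cdh23 even in wild type. Bundles would glow in every group, yet an effective compound and an inert one would both leave the bodies dark.

I need biotinylated secondary, then avidin-biotin-peroxidase complex, then fluorescent tyramide. That combination brings out the normal pool and shows drastically weaker staining in mutants, giving me two reference points.

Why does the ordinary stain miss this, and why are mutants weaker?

It misses the pool because that pool is below its detection limit, whereas the bundle pool is above it. Why mutants lose body staining but retain some in bundles is unresolved. Slowed transport might still deliver a little, or less protein might be made or persist. I therefore couldn't claim that a hit repairs transport.

I'll develop every group identically, score bundles apart from bodies, and avoid translating brightness into protein amounts. Once wild type and vehicle-treated mutants separate clearly in the amplified stain, I'll advance the compounds that shift body staining toward wild type.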